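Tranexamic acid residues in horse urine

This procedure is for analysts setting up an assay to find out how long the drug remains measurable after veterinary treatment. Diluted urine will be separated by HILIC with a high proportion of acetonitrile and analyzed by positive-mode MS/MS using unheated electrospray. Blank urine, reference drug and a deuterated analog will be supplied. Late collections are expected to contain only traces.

1. Chromatograph the reference drug in full scan at the assay settings, and look for co-eluting ions near m/z 158 and 199. In this kind of eluent and source, the heavier ion, [M+ACN+H]⁺, dominates. Monitoring only [M+H]⁺ misses most of the signal and could leave traces undetected.

2. Keep the column in line for this check, because flow injection exaggerates the relative amount of [M+H]⁺.

3. Track the absolute response of both ions when changing gas or pump settings. Faster flow and extra acetonitrile each reduce the protonated ion's share.

4. Add the deuterated analog to every sample, and ratio adduct to adduct. Quantification on this ion should not be relied on without an isotope-labeled standard.

5. If the adduct is large, measure trace-spiked blank urine with both precursors in one batch. The adduct is known to work in plasma, so its performance in urine needs this check.

6. Select by signal-to-noise, accuracy and precision at the reporting level. If the scan shows little adduct, use [M+H]⁺.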